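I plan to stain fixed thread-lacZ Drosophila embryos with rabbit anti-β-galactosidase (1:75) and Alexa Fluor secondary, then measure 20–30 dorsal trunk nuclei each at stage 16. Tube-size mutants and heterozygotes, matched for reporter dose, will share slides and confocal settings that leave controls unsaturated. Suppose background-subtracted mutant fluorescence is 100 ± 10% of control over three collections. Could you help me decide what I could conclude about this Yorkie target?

The thread-lacZ reporter makes β-galactosidase under the control of thread (Diap1), which Yorkie activates. Indirect immunofluorescence amplifies the signal from each bound primary antibody by a roughly constant factor, so nuclei with more reporter are brighter. Because β-galactosidase is stable, the stage 16 signal reflects transcription over the preceding hours.

Could the staining compress a real difference into an apparent match? That would need something to flatten the response, such as exhausted antibody, a clipped detector or signal barely above background. Antibody at 1:75 is unlikely to be limiting, your controls are unsaturated, and mutants of equal brightness lie in the same measurable range. Mild nonlinearity might shrink a difference slightly, but it would not turn a 1.5- or twofold change into 100%. Shared slides and matched reporter dose make the comparison fair.

You could therefore conclude that the mutation does not appreciably change thread reporter expression in the stage 16 dorsal trunk. This argues against altered Yorkie-driven thread transcription as the cause of the tube-size defect. Average the nuclei within each embryo, treat the three collections as your replicates, and report the mutant-to-control ratio with its confidence interval, since shifts of roughly 10–25% could lie within your scatter. A suitable sentence would be: "Dorsal trunk thread-lacZ expression was not detectably altered in mutants (100 ± 10% of heterozygous controls, three collections)."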